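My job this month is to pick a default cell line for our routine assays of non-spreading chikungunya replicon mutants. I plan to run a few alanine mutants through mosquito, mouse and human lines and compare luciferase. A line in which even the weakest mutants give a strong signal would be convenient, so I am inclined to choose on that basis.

Brightness could mislead me. There is a double-alanine chikungunya replicon that is defective in mammalian cells but reads normally in mosquito cells, where wildtype can displace it within 72 hours. Luciferase and dead-polymerase controls both miss the switch.

Wherever a mutant shines in only some lines, I will take their RNA at 48 to 72 hours, run RT-PCR across the mutation and compare Sanger traces with the input transcript, including a control without reverse transcriptase. Wildtype peaks disqualify that reading. I will choose our line using only signals traced to replicating mutant RNA.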